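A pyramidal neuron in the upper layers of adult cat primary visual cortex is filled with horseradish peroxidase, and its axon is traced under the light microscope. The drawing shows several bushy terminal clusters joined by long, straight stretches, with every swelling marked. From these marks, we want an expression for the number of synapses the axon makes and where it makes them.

The label reveals the axon's outline, which can bulge around either a synaptic bouton or mitochondria with no vesicles. Both get marked. If each of N swellings has probability p of forming one synapse, the expected synapse number is N × p.

Equating marks with synapses assumes p = 1 throughout. That nearly holds inside clusters, but on the straight links only about half the swellings are synaptic. The sum therefore needs two separately counted terms:

S ≈ 1 × N(cluster) + 0.55 × N(link).

It follows that a raw count inflates linking synapses by 1/0.55, or about 1.8-fold. The excess is 0.45 × N(link), which barely affects a total dominated by clusters but matters greatly for connections made between them.

The linking coefficient rests on little evidence, so evaluate S at 0.4 and 0.7 too, remembering that the true range may be wider. To measure p yourself, follow swellings chosen by light microscopy through serial electron micrographs, and divide those with vesicles and a postsynaptic density by all those examined. Other species, ages, cell types and labels require this recalibration.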